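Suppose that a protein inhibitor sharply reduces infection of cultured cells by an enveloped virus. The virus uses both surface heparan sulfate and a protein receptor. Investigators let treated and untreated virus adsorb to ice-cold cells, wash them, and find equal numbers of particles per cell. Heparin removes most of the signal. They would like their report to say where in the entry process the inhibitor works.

**Question 1. What can they conclude so far?**

They can say only that binding on ice was not reduced and that stable attachment at 37°C was not tested. Cold adsorption may mainly capture the first loose tether, and heparin shows only that the assay detects that tether. An inhibitor can leave it intact while cutting the particles held at 37°C by about half. A post-attachment label would therefore be premature.

**Question 2. Which experiment should come before that label?**

They need a warm binding arm with its own penetration score. They should first hold virus for two hours at 37°C with buffer, a neutralizing dose of inhibitor, or a matched inactive protein. Each mixture then supplies three assays. One measures infectivity. Another repeats binding on ice for 60–90 minutes before washing and fixation. In the third, virus goes straight onto cells at 37°C for 20 minutes, is replaced by medium carrying the same treatment, and the cells are fixed after another 100 minutes.

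They should count every particle, inside or outside, with no protease treatment. Separate capsid and envelope labels let them score capsids without envelope signal as penetrated.

**Question 3. How should they read the outcome?**

From the warm cells, they calculate A, treated over control particles per cell, and P, treated over control penetrated fraction. Capsid delivery relative to control is about A × P, and much lower infection means that something remains unexplained.

A drop on ice points to initial attachment. A drop in A alone points to stable attachment. Low P with binding preserved at both temperatures supports blocked penetration. Mixed effects are possible, and the balance depends on cell type.

Restored infection after a brief polyethylene glycol pulse, with inhibitor added after cold binding and controls not boosted, implicates fusion or prior uptake without ruling out an attachment effect. Because the cold–warm difference is not established as general, and degradation can mimic it, they should also follow early particle counts over time.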